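At a glance you'd say the loop was essential. Cut it from a DNA-copying enzyme, using the customary boundaries, and activity on a hairpin substrate collapses. But the cut also takes a hinge residue that touches the DNA. Put back that single residue and activity returns.

What we call an alteration records what somebody thought it removed, and it may remove more. Take that with you into the fly room.

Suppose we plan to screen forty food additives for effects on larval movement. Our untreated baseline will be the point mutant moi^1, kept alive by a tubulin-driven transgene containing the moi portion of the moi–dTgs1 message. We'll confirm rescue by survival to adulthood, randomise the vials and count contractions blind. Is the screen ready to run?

We've trusted a label again, for a change in a structure that serves two purposes, and such changes often cost both. The loop deletion silently included a hinge. This moi allele silently includes about half the dTgs1 protein. You couldn't deduce that amount, and we don't know the mechanism, though RNA stability and translation are candidates. Our survival test will miss it, because a fly can live on less protein than it needs to move normally. We'd start with sluggish larvae, and a harmful additive might look harmless.

So, not yet. Since moi^1 depletes the second product too, a healthy baseline needs both coding sequences intact, in their natural arrangement. Keep the tubulin promoter and put the whole fragment behind it. Then, before you open any additive, check dTgs1 on replicated blots and compare untreated larvae with background-matched wild type in the very assay you'll use.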